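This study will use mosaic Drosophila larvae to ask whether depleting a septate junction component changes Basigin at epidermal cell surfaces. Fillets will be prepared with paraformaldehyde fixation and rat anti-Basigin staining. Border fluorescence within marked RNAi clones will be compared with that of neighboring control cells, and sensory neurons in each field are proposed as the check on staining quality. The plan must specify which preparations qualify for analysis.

Analyze only fillets given the primary antibody before fixation. Fixing first can leave epidermal Basigin undetectable in clones and neighbors alike while neurons still stain, so neuronal signal cannot qualify a preparation. Incubate live fillets in detergent-free antibody at 1:100 for 15 minutes at room temperature. Give three PBS rinses at 3-minute intervals, fix immediately for 18 minutes in 4% paraformaldehyde, then permeabilize and add secondary. Because this stain's specificity is unconfirmed, include Basigin knockdown clones. Accept or reject each fillet on the border signal in its control epidermal cells.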